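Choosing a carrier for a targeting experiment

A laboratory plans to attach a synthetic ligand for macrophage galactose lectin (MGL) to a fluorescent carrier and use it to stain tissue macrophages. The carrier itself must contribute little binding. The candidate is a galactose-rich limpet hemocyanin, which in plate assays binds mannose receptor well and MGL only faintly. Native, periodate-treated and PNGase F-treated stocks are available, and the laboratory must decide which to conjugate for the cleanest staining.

The oxidized stock looks safest, yet it is likely to give the highest MGL background. Periodate destroys exposed sugars bearing vicinal diols, which should lower mannose receptor binding. It spares 3-substituted galactose and GalNAc, however, and may make them easier to reach. Faint MGL binding despite abundant galactose is therefore a reason to expect an increase. PNGase F is more likely to lower mannose receptor binding while leaving MGL binding about where it was, making the digest the better provisional choice.

The evidence covers few proteins and the mechanism is unconfirmed, so measure before conjugating. Coat equal amounts of all three stocks and their mock-treated controls, and titrate each receptor separately. Include several periodate doses, since exposure and destruction may balance differently at each. Verify any increase by reducing residual aldehydes and showing that EDTA and free GalNAc suppress binding to the oxidized stock.

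Choose the preparation that is low for both receptors, or change carriers if none is. Because neither treatment eliminates all glycans, always stain a parallel section with unconjugated carrier.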